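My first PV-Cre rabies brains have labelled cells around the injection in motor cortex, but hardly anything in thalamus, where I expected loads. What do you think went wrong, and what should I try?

My best bet is that rabies infected the injection site but spread poorly, most often because of too little glycoprotein (G). Motor cortex PV cells do receive thalamic input, and local labelling alone doesn't prove spread, since trace TVA is enough for direct infection.

Start by immunostaining your existing sections for PV and the helper tag, ideally the one reporting G. Count the starters and check for labelled cells in somatosensory and contralateral motor cortex.

- Plenty of starters with few distant inputs anywhere suggests weak spread. Allow three weeks for helper expression and at least seven days after rabies, and use oG if you have the original B19 G. With tTA-amplified helpers, use the recommended dilutions, because excess can also impair tracing.
- Only a handful of starters suggests low titre or poorly overlapping injections. Try 200 to 300 nl of helper, followed by a similar volume of freshly thawed rabies at 10^8 infectious units per ml or more at the same site.
- Local cells with almost no true starters suggest TVA leak or unpseudotyped rabies. Directly infected cells can be tag-negative and look just like local inputs. A Cre-negative mouse given both viruses reveals this background, and a rabies-only mouse separates the two. Dilute a leaky helper or replace a contaminated rabies stock.
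- Good distant cortical labelling with an empty thalamus suggests starter position or sampling. Check which layers you hit, and try injections at about 400 and 700 microns deep. Make sure your sections cover VA/VL, VM and Po, roughly 1 to 2.3 mm behind bregma, and amplify the rabies reporter with antibody.

Next, I'd run two or three PV-Cre mice with oG and those timings, plus one Cre-negative littermate with the same doses and survival time. If its local count approaches theirs, their local labelling may be mostly background. Expect local cells to outnumber thalamic ones considerably even when it works.

If thalamus stays sparse, inject cholera toxin B at the same coordinates in another mouse. Strong thalamic labelling confirms your targeting, and I'd then try CVS-N2c rabies with its matching G helper, which usually labels long-range inputs better.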